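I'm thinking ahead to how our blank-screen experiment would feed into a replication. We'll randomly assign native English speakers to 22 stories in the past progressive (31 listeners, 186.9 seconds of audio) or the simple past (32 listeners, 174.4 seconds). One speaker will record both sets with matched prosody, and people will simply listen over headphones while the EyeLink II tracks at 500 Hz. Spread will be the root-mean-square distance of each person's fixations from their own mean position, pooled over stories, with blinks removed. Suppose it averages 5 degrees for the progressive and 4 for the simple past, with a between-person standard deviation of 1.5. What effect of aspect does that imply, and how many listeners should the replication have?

I get a difference of 1 degree, or 25% more spread with the progressive, and dividing by 1.5 gives a standardized effect of about 0.67. The standard error is about 0.38 degrees, so t is about 2.6, p is about 0.01, and the 95% interval runs from roughly 0.25 to 1.75 degrees.

I do wonder about the progressive audio being 12.5 seconds longer, since gaze has more time to wander. But that is only 7% more time, and root-mean-square spread, unlike total path length or area visited, doesn't accumulate with more fixations when the gaze distribution is stable. If gaze instead wandered as an unbounded random walk, spread would grow by about 3.5%, or 0.14 degrees. Even steady drift in one direction would add only about 0.3 degrees. I can't get a full degree from duration, and on a bounded screen I'd expect much less than either figure.

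My other concern is planning around an imprecise estimate. An effect of 0.67 needs about 37 listeners per group for 80% power, or 49 for 90%, at a two-sided 5% level. A true effect of 0.5, well within the interval, needs 64 per group for 80%.

I'd read the result as progressive aspect widening gaze spread by about 1 degree in these stories. For the replication, I'd recruit about 100 usable listeners, 50 per group, rising to 128 if I wanted protection against the true difference being only 0.75 degrees.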